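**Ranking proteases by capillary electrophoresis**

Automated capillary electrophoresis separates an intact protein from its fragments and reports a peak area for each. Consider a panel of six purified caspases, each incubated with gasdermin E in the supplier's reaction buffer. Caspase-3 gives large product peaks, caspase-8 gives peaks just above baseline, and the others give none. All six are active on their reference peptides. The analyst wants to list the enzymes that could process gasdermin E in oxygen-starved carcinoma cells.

A ranking holds only at the pH where it was measured, however precise the instrument. Supplied buffers are usually near neutral, whereas oxygen-starved cells can acidify. Caspase-8 cuts gasdermin E poorly in standard buffer but markedly better at pH 6.5, a difference that peptide controls cannot predict.

Repeat the panel at pH 7.4, 7.0 and 6.5, using caspase buffer containing 25 mM each of MES and HEPES, adjusted at 37 °C. Incubate 2 µM substrate with and without 100 nM enzyme, and sample at 0, 30 and 120 minutes. Divide the summed fragment areas by the total area of fragments and intact substrate. Confirm that a caspase inhibitor and the D270A mutation each remove the products at pH 6.5.

Rank the enzymes at the intracellular pH measured during oxygen starvation. Caspase-8 and caspase-3 both cut at Asp270, so their products migrate together. Caspase-8 appears to bypass caspase-3 in acidified cells, but support is limited, and each enzyme should be depleted separately before a cellular role is assigned.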